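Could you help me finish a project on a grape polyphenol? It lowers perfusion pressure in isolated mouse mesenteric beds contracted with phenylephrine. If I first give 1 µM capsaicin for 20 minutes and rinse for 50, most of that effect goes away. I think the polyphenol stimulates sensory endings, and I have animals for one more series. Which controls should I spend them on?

Most people would show that acetylcholine still relaxes the treated beds, but that control can pass with endothelial nitric oxide (NO) almost gone. Capsaicin liberates the neuropeptide CGRP, which can suppress NO production within an hour while prostanoids fill the gap. Your polyphenol might simply need NO. This is known from one laboratory's male rats, so first check your mice.

In companion beds, maintain 10 µM indomethacin from 15 minutes beforehand, contract with 70 mM KCl substituted for sodium, and give 100 nM acetylcholine for one minute. Do this before capsaicin and after your rinse, alongside vehicle controls. Reduced relaxation with an intact response to the NO donor SNAP (300 nM, two minutes) reveals an endothelial deficit.

Next, repeat your polyphenol comparison at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine (at least 45 minutes) in both groups. If capsaicin still reduces relaxation, that supports nerves. Otherwise, NO loss could explain everything, although nerves might act upstream of NO.

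Finally, try the antagonist CGRP(8–37) at 300 nM in beds never given capsaicin. Meanwhile, claim only "capsaicin-sensitive" dilation.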